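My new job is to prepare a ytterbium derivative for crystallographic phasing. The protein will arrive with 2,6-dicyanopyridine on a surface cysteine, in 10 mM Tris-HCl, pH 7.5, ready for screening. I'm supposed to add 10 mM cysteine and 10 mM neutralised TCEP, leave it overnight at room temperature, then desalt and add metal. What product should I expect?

Overnight oxidation of the cysteine is the obvious concern, but the TCEP covers that.

What I can't assume is that a buffer chosen for the next experiment suits this reaction. Charged reactants can be sensitive to ionic strength, perhaps because other ions soften their mutual repulsion, so recipes from similar chemistry may mislead.

Here cysteine, with its carboxylate, has to react twice in almost no salt. I should expect mostly unchanged conjugate, although proteins may differ. I could spend weeks growing crystals with no ordered ytterbium at the tag.

Unlike the easy cyanopyridine ligations, this one needs salt plus a great deal of aminothiol. Salt alone would probably get me one addition by morning. I'll bring 50 µM protein to 300 mM NaCl and 0.5 M cysteine, in 50 mM Tris-HCl and 10 mM TCEP at pH 7.5, for 30 minutes at 25 °C. It goes back into crystallisation buffer once its mass has risen by 208 Da.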